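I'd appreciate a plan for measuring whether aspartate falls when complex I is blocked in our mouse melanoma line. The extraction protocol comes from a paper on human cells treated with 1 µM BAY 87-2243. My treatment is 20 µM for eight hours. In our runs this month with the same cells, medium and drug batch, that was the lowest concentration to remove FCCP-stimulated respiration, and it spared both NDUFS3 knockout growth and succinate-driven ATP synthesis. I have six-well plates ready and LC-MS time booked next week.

Go ahead at 20 µM. An inhibitor dose becomes doubtful when it is borrowed from another model, where full blockade may take far less drug. You are borrowing only the extraction. Your concentration was set against maximal respiration in your own cells, and the unaffected knockouts support its specificity, so no further dose finding is needed.

1. Seed the cells so that they will still be subconfluent at harvest. Allow three extraction wells per condition, plus parallel wells for counting, and plan at least three independent experiments.

2. Replace the medium with your usual formulation containing either 20 µM inhibitor or the same amount of DMSO. A 20 mM stock diluted 1:1,000 gives 0.1% DMSO. Stagger the additions so that every plate gets eight hours.

3. At harvest, count the parallel wells. Aspirate the extraction wells, rinse them quickly with ice-cold saline, and immediately add cold extraction solvent, such as 80% methanol, containing isotope-labelled aspartate. Keep this step fast and consistent, because metabolite pools change during handling.

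4. Scrape the cells, centrifuge the extracts in the cold, and store the supernatants at −80 °C. Process a cell-free well as a blank.

5. Run the samples in random order, alongside a calibration curve and repeated injections of a pooled sample to track drift.

6. Convert the ratio of unlabelled to labelled aspartate into an amount using the curve, correct for the blank, and divide by cell number.

7. Average the wells within each experiment and calculate the treated-to-vehicle ratio. Report the ratios across independent experiments with a confidence interval.

You can interpret a reproducible fall in the ordinary way, as a consequence of complex I blockade in this line and medium. State the medium's composition when you report it, since supplied pyruvate can help cells maintain aspartate while respiration is blocked.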